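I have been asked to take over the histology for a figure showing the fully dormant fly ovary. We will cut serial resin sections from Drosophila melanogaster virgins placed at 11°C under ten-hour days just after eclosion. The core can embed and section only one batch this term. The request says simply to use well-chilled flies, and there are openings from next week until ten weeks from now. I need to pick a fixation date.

I should aim for three weeks of cold and verify that date in our strain before spending the batch. The last opening is tempting, but arrest does not keep deepening. Something like half the females make yolk in weeks one and two, few have it around week three, and about half have it again by weeks six to nine without ever warming up. Late sections could show resumed development under a caption saying dormant.

I can run ordinary dissections on a pilot cohort at weeks 0, 1, 2, 3, 4, 6 and 9, with four independent vials of ten each time. Any chamber at stage 8 or later makes a female positive, and I will note the furthest stage and any degeneration. If I start the histology cohort four weeks behind, I should see the low point before I must fix it. That check matters because the timing has little independent confirmation.

I will also rewarm some three-week females and look for mature eggs within a week.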